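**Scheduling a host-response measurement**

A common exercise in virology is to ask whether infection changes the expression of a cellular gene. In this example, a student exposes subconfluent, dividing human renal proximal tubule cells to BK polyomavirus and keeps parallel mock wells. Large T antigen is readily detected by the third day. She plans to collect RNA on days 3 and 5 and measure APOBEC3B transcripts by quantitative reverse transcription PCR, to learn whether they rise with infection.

A wait of about three weeks is needed when staining for APOBEC3 protein in quiescent, differentiated urothelium, where the signal accompanies late extrusion of infected cells. This student is measuring transcripts in dividing kidney cells, in which infection and APOBEC3B induction develop within days. Her conventional schedule is appropriate.

She should harvest infected and mock wells together on both days, use primers specific for APOBEC3B, and normalise to reference genes that remain stable during infection. Each result is then expressed relative to the mock from the same day.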